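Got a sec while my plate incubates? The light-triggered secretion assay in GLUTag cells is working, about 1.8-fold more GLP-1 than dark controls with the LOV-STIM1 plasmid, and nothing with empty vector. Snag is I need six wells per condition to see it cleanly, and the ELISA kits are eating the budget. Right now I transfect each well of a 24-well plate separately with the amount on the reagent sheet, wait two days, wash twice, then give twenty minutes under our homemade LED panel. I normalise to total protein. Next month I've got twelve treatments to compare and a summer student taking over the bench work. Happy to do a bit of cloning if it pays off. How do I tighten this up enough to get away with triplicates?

I'd make a stable pool, since separate transfections are probably your biggest source of scatter, and untransfected cells dilute the response. Put LOV-STIM1 into a lentiviral or piggyBac vector with a red tag and puromycin resistance, select using a kill curve, and freeze early stocks. Allow three to four weeks. Meanwhile, transfect one batch in suspension and split it across Matrigel-coated wells.

Higher actuator expression can give smaller calcium responses, possibly because endogenous Orai channels are scarce. That may not apply to GLUTag, so before making the pool, compare dim and bright cells using a red calcium indicator and a near-infrared expression marker. If bright cells respond less, aim for lower expression or add Orai1 on the same transcript, which should make responses less dependent on expression.

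Next, replace total protein with each well's own baseline. Wash gently, settle for 30 minutes, then collect twenty minutes in darkness and twenty in light, including dark/dark controls. That doubles the samples per well, so pilot it against single collections from evenly seeded wells and keep it only if it saves ELISA wells overall.

Use buffer with 0.1% BSA and a DPP-4 inhibitor, keep glucose low and constant, and spin supernatants cold before freezing, because stray cells carry plenty of GLP-1. Check the LED panel for uneven output and warming, randomise positions, and handle plates under red light.

Have the student run light and dark triplicates before starting treatments. A CV around 10 to 15% should resolve 1.8-fold, though partial inhibition will need more replication. Repeat on three separate days with controls on every plate. If cost still bites, screen with a luciferase secretion reporter targeted to granules, validated against your ELISA, and save kits for the hits.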